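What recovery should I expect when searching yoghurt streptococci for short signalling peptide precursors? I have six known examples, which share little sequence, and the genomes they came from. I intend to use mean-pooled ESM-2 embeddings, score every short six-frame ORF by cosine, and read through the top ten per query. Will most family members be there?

Best answer: You are seeking a rare item in a large pool with a measure that is blind to vector size. If size helps separate relatives from strangers, strangers that point the right way can fill the list.

That is one possible explanation for a problem with ESM-1b and microcins, where cosine can miss a real member whatever the query. Your precursors might be crowded out too, leaving you to underestimate the family. But your model and peptides differ, and labs disagree about the effect, so I can't give you a recovery rate.

Measure it on your six source genomes. Keep the full ORF sets, exclude self-matches, and compare cosine with Manhattan and Euclidean distance on unnormalized vectors. Use the metric that most reliably places the known precursor in the top five. Unless cosine passes that test, don't read an empty cosine shortlist as absence.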